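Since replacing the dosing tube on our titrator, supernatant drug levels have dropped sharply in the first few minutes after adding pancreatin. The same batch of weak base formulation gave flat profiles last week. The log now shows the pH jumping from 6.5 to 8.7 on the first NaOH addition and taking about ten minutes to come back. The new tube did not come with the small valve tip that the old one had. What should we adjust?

Refit the valve tip, or get a matching replacement. It is almost certainly an anti-diffusion tip, and without it NaOH can seep out or leave as large drops that the controller cannot meter. At pH 8.7 your weak base is less ionised and can precipitate, and it may not redissolve when the pH recovers. The slow recovery fits too, since only liberated fatty acid brings the pH back down.

Purge the new line thoroughly and tighten the fittings, because trapped air can also deliver a slug of base. Submerge the tip in well-stirred liquid, where the old one sat relative to the electrode. If the overshoot persists, check that the tube bore matches the old one, then reduce the maximum dosing rate and minimum increment and widen the control band.

To check quickly, leave the primed tip in stirred buffer with dosing off. A rising pH indicates leakage, whereas a jump only on dosing points to air or settings. Then digest a placebo, aiming to stay within about 0.1 of pH 6.5 once the initial burst has passed.

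While waiting for the part, use a fine submerged capillary and more dilute NaOH, correcting for the added volume. Exclude the affected runs and repeat last week's batch to confirm that the flat profile returns.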